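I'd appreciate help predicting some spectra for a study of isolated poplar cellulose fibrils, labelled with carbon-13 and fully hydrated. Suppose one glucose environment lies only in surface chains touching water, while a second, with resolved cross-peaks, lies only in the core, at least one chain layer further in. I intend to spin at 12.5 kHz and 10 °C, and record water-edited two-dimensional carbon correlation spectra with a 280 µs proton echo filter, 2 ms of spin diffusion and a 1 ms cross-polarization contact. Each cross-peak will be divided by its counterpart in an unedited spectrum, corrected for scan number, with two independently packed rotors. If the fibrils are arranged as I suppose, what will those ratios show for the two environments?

Water editing was developed for rigid solids beside mobile water, such as hydrated proteins and polymers. It relies on the solid's protons dephasing quickly and on transfer being incomplete when you read it out.

Your cellulose suits the first requirement. Its strongly coupled protons decay in roughly tens of microseconds at this spinning rate, so 280 µs should leave very little, while liquid water at 10 °C largely survives. Leftover signal would have to rival the transferred signal to scramble the ranking. That is unlikely here, and a spectrum with near-zero diffusion time would size it.

The second requirement is tighter because the fibrils are thin. During 2 ms of diffusion, plus some during cross-polarization, magnetization spreads roughly a nanometre, enough to reach the core. However, water keeps feeding the surface throughout, so a gradient should remain. Carbon mixing can soften it further, so keep that short and compare intraresidue cross-peaks.

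You should see a higher edited-to-unedited ratio for the surface environment and a lower but clearly nonzero ratio for the core, in both rotors. Division largely cancels differences in abundance and cross-polarization efficiency. Expect moderate contrast that ranks water proximity, with the ratios converging at longer diffusion times, although their absolute values may vary with each rotor's water content.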